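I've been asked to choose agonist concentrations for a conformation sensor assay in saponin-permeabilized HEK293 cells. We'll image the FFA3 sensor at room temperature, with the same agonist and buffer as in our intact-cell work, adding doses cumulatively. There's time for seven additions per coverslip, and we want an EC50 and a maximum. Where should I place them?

I'd naturally start from the intact EC50, which means carrying a value across a change in membrane integrity. That goes wrong when a receptor's affinity depends on the cell being whole. Prostanoid sensors can need five to ten times more agonist after permeabilization, and 10 to 30 times more in fragments, so their curves may miss the plateau. The reason is unknown and labs' results conflict, so with one of those I'd check for a shift.

But this is FFA3, whose sensor keeps its potency under this treatment. The loss isn't a general property of GPCRs, and skewing my range upward would waste additions.

I'll use seven half-log steps centred on the intact EC50, from about 0.03 to 30 times that value, and fit the curve as usual.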